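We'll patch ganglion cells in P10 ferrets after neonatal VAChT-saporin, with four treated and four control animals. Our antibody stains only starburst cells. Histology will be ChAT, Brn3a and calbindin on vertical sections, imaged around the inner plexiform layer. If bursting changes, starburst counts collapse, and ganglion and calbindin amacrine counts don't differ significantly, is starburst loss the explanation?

Your imaging window is centered on where you expect damage. But toxin uptake and vulnerability in a growing retina needn't follow fixed-tissue staining, so the worst unintended loss can lie outside the frame.

Here that could be horizontal cells. With at least one ferret regimen they disappear about as completely as starburst cells, for reasons not established, while most ganglion cells survive and photoreceptors appear healthy. Until they're counted, your result would show a treatment effect only.

Fortunately, calbindin already labels A-type horizontal cells on your slides. Image the full retinal thickness at matched eccentricity, and count them at the outer edge of the inner nuclear layer, apart from amacrine cells. Confirm any deficit with calretinin. Report 1 − (treated density / control density) for every class, since four animals can leave a loss of a quarter nonsignificant. If another class is substantially depleted, state that the starburst contribution is unresolved.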